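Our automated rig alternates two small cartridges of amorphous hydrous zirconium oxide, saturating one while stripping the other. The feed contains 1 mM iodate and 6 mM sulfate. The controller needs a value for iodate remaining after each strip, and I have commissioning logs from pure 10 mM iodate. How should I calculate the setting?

Residues in logs like yours form during concentrated, competitor-free loading. With more dilute iodate and sulfate present, they largely vanish, plausibly because sulfate competes for the irreversible sites too. Neither the logged percentage nor the amount per gram will transfer.

Saturate a fresh cartridge with your operating feed, integrating inlet minus outlet concentration over volume, including negative stretches. Rinse, strip fully with 0.1 M NaOH, and subtract released from bound. Rinse, recondition with 0.1 M HCl and repeat several times. Enter the later-cycle difference, which should be near zero.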